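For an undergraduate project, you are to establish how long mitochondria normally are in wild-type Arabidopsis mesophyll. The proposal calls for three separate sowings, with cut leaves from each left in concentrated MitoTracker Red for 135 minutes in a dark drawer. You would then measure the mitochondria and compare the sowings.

**1. Would these lengths be normal?**

No. Mitochondria measure longer after this treatment than in unstained reporter leaves. It remains an open question whether the dye or the soak is to blame.

**2. Would three matching sowings validate the result?**

No. All three undergo the same preparation, so they can agree while all being too long.

**3. What should you do instead?**

Grow plants carrying a mitochondrial reporter such as SHMT-roGFP2. Skip both staining and soaking, finish mounting and imaging each leaf in under four minutes, and report those lengths.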